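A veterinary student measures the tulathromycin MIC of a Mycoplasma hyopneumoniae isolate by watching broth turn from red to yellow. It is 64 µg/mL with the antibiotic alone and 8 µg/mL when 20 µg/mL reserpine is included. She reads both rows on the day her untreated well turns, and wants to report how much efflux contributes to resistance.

**Does the eightfold change demonstrate efflux?**
No. That much reserpine hinders this organism's growth, and reduced acid production can pass for antibiotic activity.

**What should she change?**
She should retest with 5 µg/mL, which can leave growth intact while exposing even very large shifts. Merely halving the dose is not known to suffice.

**How will she know it suits her isolate?**
Support comes from a single lineage, so she must check that antibiotic-free cultures with reserpine match solvent controls in color timing and viable counts. Any lag calls for less reserpine.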